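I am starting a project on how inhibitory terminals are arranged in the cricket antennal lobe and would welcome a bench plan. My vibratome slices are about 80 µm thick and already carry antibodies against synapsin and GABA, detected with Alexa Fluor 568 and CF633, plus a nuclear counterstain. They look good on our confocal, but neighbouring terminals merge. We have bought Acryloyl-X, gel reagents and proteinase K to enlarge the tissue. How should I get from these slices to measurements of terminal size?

Reserve enough of all four antibodies to stain the slices twice, because the second staining, done after the protease, may decide whether you can outline small terminals. Brightness today is a poor guide. Some label will be lost during processing, and the rest will be diluted by the cube of the linear expansion, or 27-fold for a threefold enlargement. Digestion does not necessarily destroy everything an antibody can recognize, so that label can often be replenished.

Keep an unexpanded slice from every cricket, and photograph a few nuclei in the slices you will process. Incubate those slices overnight in Acryloyl-X at 0.1 mg/ml, set the gel at 37 °C for 2–2.5 hours, and leave it in proteinase K at 8 U/ml overnight at room temperature.

Now clear the protease with PBS and begin the additional staining, which takes four days or more. Use anti-GABA exactly as you did originally. Synapsin antibody goes on at 1:50 for two days at 4 °C, in PBS containing 2% goat serum and 0.2% Triton X-100. After washing, add the secondaries at 1:250 in PBS containing 1% goat serum for another two days at 4 °C. Wash, and only then expand, changing the water six times at 15-minute intervals.

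For sizes, measure ten nuclei of one cell type in each gel and its reference slice. The ratio of mean diameters, expanded over unexpanded, is the factor E by which you divide lengths. Register your photographed nuclei by similarity and then B-spline transforms to reveal warping. Examine GABA labelling by depth, since it may reach only 10–20 µm.

Support for this approach is descriptive and comes from honeybee, so test each antibody. Image sibling gels stained once, fully restained, restained with secondary alone, and never given primary. Match depth and settings, subtract background, and multiply mean intensity by E³. Omit the repeat wherever it merely raises background or is unnecessary.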